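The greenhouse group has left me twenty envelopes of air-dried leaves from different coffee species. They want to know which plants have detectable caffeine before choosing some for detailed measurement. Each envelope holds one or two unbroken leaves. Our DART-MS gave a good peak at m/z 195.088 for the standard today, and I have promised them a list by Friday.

Most people would grip a leaf in forceps and hold it in the gas, and that was my first thought. But an unbroken leaf can still char and lose flecks into the inlet. Debris from a caffeine-rich plant could then put its neighbour on my list.

Filter paper will catch those flecks while caffeine passes through. For each plant I need a 7 cm cellulose disc, folded into quarters with gloved hands, with 10 mg of leaf inside the point. Pressure alone closes the cone. I'll mount the point on the gas axis in a 3 cm gap, using a height stop and keeping the holder clear.

My opening conditions are positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds. I'll tune height and temperature on triplicates until caffeine reliably exceeds three times the noise. An empty cone goes first and follows every strong leaf, when I'll also look for debris and browning.

Faint signals may weaken behind paper, so important negatives should go to LC-MS/MS.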